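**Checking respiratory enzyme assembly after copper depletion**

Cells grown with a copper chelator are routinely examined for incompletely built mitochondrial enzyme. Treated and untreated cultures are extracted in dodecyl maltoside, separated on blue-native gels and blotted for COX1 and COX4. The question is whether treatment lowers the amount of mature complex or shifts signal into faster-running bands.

Both antibodies report on Complex IV. Clear-native gels are needed for ATP synthase assembly, where Coomassie can detach F1 from Fo, but Complex IV has no such junction. Proceed with blue-native PAGE.

1. Hold the detergent-to-protein ratio constant so that extraction is even.
2. Load equal protein and run cold with the standard Coomassie buffers, which give the complexes their charge.
3. Compare mature and smaller bands with untreated lanes on unsaturated blots, because this separates an overall loss of enzyme from a build-up of subassemblies.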